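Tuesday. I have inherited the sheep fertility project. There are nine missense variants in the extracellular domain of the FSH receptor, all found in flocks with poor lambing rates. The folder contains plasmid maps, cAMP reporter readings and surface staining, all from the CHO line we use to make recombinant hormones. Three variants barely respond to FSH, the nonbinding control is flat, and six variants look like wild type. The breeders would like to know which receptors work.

Those six bother me, because I only know that they work in cells chosen for making protein. Such cells might fold a marginal receptor that an ovarian cell cannot. The staining would then be rescued along with the signal, so it gives me no independent reassurance. Nor does the flat control, since a receptor that cannot bind fails anywhere.

The evidence for this sort of masking is slight and concerns another receptor and production line, and folding is only a proposed cause. I will have to check directly.

First I need a transfectable granulosa line with little FSH response of its own, plus an unrelated non-production host, perhaps sheep fibroblasts. All nine variants will go into both. I will flag any that affect cysteines, glycosylation sites or buried residues.

Each host gets wild type, empty vector, known harmless variants, the nonbinder and a mild folding mutant if I can find one. If that mutant looks healthy in a host, I cannot use that host to clear anything.

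Before running the panel, I will establish a clear wild-type response and titrate the DNA below saturation. I will serum-starve and include wells without FSH. Constructs, reporter and timing must match, and I will rerun CHO alongside so that I don't mistake an assay difference for a cell difference. Surface staining gets done in all three.

After correcting for transfection, I will compute (variant − empty vector)/(wild type − empty vector) separately for each host, with cutoffs from its own benign and defective controls.

A variant goes to the breeders as functionally normal only if it passes in both granulosa cells and fibroblasts. Failure in both means damaging, whatever CHO says. Anything else is host-dependent or indeterminate, and I will follow up disagreements by comparing surface-to-total receptor and glycan maturation. For today, I am marking the six as unconfirmed.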